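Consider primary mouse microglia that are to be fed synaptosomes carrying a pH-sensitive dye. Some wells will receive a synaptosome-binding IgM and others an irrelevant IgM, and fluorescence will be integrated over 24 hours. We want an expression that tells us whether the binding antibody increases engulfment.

A control IgM can itself change the signal. One product lowers it in rodent microglia fed myelin, so synaptosomes warrant a check.

Let V be the background-subtracted vehicle signal. Write the test signal as T = aV and the control as C = bV. Then T/C = a/b, which equals the stimulation a only if we assume b = 1. With a = 1 and b = 0.8, an inactive antibody scores 1.25.

Measuring V removes that assumption. Therefore run all three conditions on every plate, and use T/V for stimulation and T/C for specificity.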